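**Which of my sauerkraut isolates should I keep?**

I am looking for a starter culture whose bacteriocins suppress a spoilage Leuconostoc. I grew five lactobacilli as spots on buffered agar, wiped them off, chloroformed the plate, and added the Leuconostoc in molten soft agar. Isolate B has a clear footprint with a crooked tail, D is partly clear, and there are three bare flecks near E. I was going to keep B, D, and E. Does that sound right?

**Best answer:** Keep all five for now, because B alone might explain everything. Some peptides soak into agar so poorly that the soft agar apparently washes them across the plate. That could make the tail, clear part of D, and drop flecks beside E. Those flecks may well be real inhibition, but being near E does not make them E's.

Call D unresolved and leave the flecks unassigned. Then give each of the five its own duplicate plates, outlining the growth before you wipe. Pour one duplicate from the left and one from the right, without swirling, and overlay uninoculated plates too.

Keep isolates that repeatedly cause clearing when alone, however untidy it looks. Tails that switch sides point to washing, whereas bare areas on uninoculated plates point to an overlay fault. This check matters because the explanation comes from limited experience with Bacteroides and may not fit your organisms.

Don't pick a winner by cleared area. Compare serial dilutions of the peptide preparations in broth, with solvent controls at matching pH.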